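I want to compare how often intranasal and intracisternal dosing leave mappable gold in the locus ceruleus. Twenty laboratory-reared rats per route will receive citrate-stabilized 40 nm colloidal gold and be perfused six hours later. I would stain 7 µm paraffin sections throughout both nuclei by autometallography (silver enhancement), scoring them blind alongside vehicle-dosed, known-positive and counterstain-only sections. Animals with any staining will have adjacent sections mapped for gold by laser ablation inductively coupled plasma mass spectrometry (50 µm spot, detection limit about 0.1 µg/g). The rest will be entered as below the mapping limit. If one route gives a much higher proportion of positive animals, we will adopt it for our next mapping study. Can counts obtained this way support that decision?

Your counts depend on whether an unstained animal can fairly be entered as below the mapping limit, so the two sensitivities need comparing. A 40 nm gold sphere weighs about 0.65 femtograms. A 50 µm spot through a 7 µm section samples roughly 14 nanograms of tissue, so 0.1 µg/g corresponds to about 1.4 femtograms, or two particles per spot. Silver enhancement can grow a single particle of that size into a visible grain. The screen should therefore be at least as sensitive as the mapping, and a deposit large enough to give a useful map should offer many grains.

Could it work better for one route? Nasal mucus and cerebrospinal fluid will coat the particles differently, but the catalyst is the same metallic core, which should neither dissolve appreciably in six hours nor be sealed off from small developer molecules by adsorbed protein. One route might leave clumps and the other dispersed particles, but both develop, and you are scoring any staining. Paraffin processing could remove loose gold, yet the stained and mapped sections share that processing, so what is lost would not have been mappable in this preparation.

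Staining can also arise without gold, from certain other metal deposits, nonspecific silver or pigment mistaken for grains. Laboratory-reared rats should have little of the accumulated metal or neuromelanin that complicates the human locus ceruleus, and your vehicle and counterstain-only sections would expose such background. More decisively, stained animals go on to gold-specific mass spectrometry, so a false stain costs instrument time without becoming a mapped positive. Your known-positive sections cover failed development.

Sampling throughout both nuclei makes a substantial deposit hard to miss. An isolated particle may appear in one section and not its neighbour, but that animal would reasonably count as unmappable. Finally, twenty rats per route gives a 95% margin of up to about 30 percentage points on the difference, which is too coarse for a subtle advantage but adequate for something like 16 versus 5.

So yes, counts of animals with gold confirmed by mapping can support choosing a route when the difference is large. Go ahead as planned.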